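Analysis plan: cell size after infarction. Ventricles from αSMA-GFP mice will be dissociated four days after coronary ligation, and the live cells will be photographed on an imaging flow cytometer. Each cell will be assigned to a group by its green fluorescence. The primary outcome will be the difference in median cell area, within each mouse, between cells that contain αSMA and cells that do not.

Collection will move to day 10, when GFP and αSMA agree closely in both directions. At day 4 in these hearts, most GFP-positive cells contain αSMA, but about four in five αSMA-positive cells lack GFP. Grouping images by fluorescence would therefore put most αSMA-positive cells in the comparison group, just as a sorter would. The change sacrifices information about early cell size. An aliquot will be stained for αSMA, with little expected among GFP-negative cells. On that result, we will designate them αSMA-negative and compare day 10 areas.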